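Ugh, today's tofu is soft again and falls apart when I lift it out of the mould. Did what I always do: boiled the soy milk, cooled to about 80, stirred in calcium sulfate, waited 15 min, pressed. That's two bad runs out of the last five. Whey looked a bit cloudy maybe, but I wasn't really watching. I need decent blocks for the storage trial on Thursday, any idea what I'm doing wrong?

Most likely it's incomplete coagulation, which fits the cloudy whey. Calcium sulfate settles quickly, so the dose reaching the milk can vary. Weigh out about 3 g per litre, slurry it in warm water and swirl immediately before pouring. Stir for ten seconds, cover and leave for 20 to 25 minutes.

Temperature and milk strength are the next suspects. Measure 80 °C with a probe, insulate the pot and fix your ratio of dry beans to water, since richer milk needs more coagulant.

Only press once the whey is clear yellow. If it's milky, rewarm gently, fold in another 0.5 g per litre and wait ten minutes. Chill the blocks in cold water before handling, and make Thursday's batch by Wednesday morning so there's time to redo it.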